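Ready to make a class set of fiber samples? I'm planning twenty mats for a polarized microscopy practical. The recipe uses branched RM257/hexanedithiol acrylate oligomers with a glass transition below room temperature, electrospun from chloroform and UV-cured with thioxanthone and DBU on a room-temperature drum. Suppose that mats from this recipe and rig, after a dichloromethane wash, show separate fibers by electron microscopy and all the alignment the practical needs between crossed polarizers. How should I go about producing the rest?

Fiber shape and mesogen alignment are separate properties of these mats, and the conditions at the collector affect both. For soft, branched RM257 acrylates cured with thioxanthone and DBU, warming the drum to about 50 °C with an infrared lamp improves the two together. That is the place to start when setting up this chemistry, or when an unheated drum gives merged or weakly aligned fibers.

In the case you describe, the washed mats already have the shape and alignment you need, each judged with the right microscope. Room-temperature collection is a sound choice, so the job is to repeat your recipe.

1. Prepare enough branched oligomer for the whole set, using your existing precursor blend and tetrathiol ratio. These set the theoretical crosslink density, which matters for retaining alignment.
2. Dissolve it in chloroform at your usual concentration, with the same proportions of thioxanthone and DBU. Work in a fume hood, and keep the solution capped and away from light.
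3. Set the voltage, feed rate, needle distance and drum speed to your recorded values, and use the same needle size.
4. Spin onto the room-temperature drum with the UV source at its normal position and intensity. Collect each mat for the same length of time, so that students get samples of similar thickness.
5. Mark the direction of drum rotation before removing each mat. Students will need that reference when they turn the sample between the polarizers.
6. Wash the mats in dichloromethane and dry them by your normal procedure.
7. Mount the pieces without stretching them, and label each slide with its batch and winding direction.

Go ahead and make all twenty on the unheated drum.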